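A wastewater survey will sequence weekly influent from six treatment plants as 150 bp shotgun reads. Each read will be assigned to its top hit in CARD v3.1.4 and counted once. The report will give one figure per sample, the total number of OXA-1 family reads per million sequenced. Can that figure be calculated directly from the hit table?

Start with a read drawn from an OXA-4 gene. It covers less than a fifth of the gene, so it often misses every position that separates close alleles. This release also lists two shortened copies of OXA-4, named OXA-33 and OXA-140, and any read inside either matches the complete allele equally well. Keeping one hit therefore scatters a single gene's reads over several names.

A count of alleles would be inflated, and each allele's abundance distorted. Such outputs would call for tracing the short entries to their full-length allele and seeking confirmation by assembly.

Now take the sum that this survey needs. If n(a) is the number of reads labelled with allele a, the family total is F = Σ n(a) over all members. Moving a read from OXA-4 to OXA-140 subtracts one from one term and adds one to another. Since each read is counted once, F is the same however ties within the family fall.

Use the top hits as planned. Sum all family labels, including the shortened entries, and report 1,000,000 × F divided by the sample's total reads.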